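When does blocking a route fail to reveal its importance? Some drugs enlist two cellular enzymes to dispose of a protein. A variant that cannot enlist one may match the original, probably by reaching higher levels in cells and using the other. The lost enzyme then seems dispensable.

Lamins, which build a lining for the nucleus, mislead similarly. Mutants that build poorly may still appear at the nuclear boundary, held by a greasy membrane attachment, until that is removed too. In each example, a backup preserves what is being scored.

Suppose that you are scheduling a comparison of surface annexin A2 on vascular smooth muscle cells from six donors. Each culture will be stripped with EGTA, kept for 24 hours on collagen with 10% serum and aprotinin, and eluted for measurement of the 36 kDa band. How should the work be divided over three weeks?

Every batch relies on one blockade to stop clipping, which any backup would keep going. Plasmin matches the lost enzyme or faulty lamin, and another protease could match the backup. Surface amounts would then read low, and donors might differ merely in cleavage.

In endothelial cultures, a chymotrypsin-like activity, probably from serum, can make most of the 33 kDa form, while plasmin makes a similar fragment. Only blocking both preserves the protein. Smooth muscle may differ, so schedule a check.

1. Reserve one serum lot.
2. In week one, compare no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, and both, added straight after stripping.
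3. Blot with a C-terminal antibody, and choose a treatment that leaves almost nothing below 36 kDa.
4. Use it on all six donors in each remaining week.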